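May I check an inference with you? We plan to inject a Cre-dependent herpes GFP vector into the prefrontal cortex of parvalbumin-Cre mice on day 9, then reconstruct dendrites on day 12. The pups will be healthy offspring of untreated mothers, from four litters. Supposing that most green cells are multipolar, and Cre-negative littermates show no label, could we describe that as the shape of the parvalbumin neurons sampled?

Most people would ask whether three days allows enough expression, but your vector is herpes simplex, which labels within that time.

A subtler issue is that you are using one signal as a proxy for another, and the two can part company when an insult changes a cell's state. After prenatal valproate or maternal immune activation, some neurons lose detectable parvalbumin transcript and protein yet keep Cre. A fast virus then labels a mixed population, and it takes staining for Cre itself to establish which cells are accessible.

That mismatch needs something to suppress the marker, and your pups come from untreated pregnancies. In normal prefrontal cortex, nearly all Cre-positive cells in this line express parvalbumin, which you can check at day 12 by staining a few sections. Reconstruct the green cells as planned, and describe them as parvalbumin neurons.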